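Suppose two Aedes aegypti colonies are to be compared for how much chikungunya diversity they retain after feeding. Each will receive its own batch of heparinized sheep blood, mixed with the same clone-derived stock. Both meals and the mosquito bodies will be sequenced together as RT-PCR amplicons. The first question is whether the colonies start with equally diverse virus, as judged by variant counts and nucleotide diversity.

Calculate the frequencies of all twelve substitution types, at matched read depth, in both meals and the mosquitoes sequenced with them. In this system, one batch can carry excess low-frequency G>U calls that the mosquitoes lack, even without acoustic shearing. Its variant count and nucleotide diversity rise severalfold, so totals alone would suggest that one colony received richer input and lost more of it. If G>U stands out in either meal, treat that meal's diversity as suspect. If it is similarly low throughout, compare the two meals unfiltered.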